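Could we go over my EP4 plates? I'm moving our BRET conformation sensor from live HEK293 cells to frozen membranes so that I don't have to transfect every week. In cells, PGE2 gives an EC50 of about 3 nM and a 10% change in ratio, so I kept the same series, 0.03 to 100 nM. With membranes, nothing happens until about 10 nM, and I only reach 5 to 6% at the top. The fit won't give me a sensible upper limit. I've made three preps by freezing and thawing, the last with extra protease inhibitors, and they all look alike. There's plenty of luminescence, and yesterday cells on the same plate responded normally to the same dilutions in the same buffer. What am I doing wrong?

Probably nothing, except that your series now stops too soon. EP4 can lose ligand affinity when cells are broken, even in the same buffer and with a sensor that involves no amplification, so plan for an EC50 roughly 10 to 30 times higher in membranes. If the full response is still 10%, yours is around 70 to 100 nM, so the fit has no plateau to find. The cause is unknown and the shift may not occur in every system, so confirm it in yours.

Run an existing prep from 0.1 nM to 10 µM in half-log steps, with matched solvent and cells alongside. Read repeatedly for 30 to 45 minutes to check for equilibrium. If the curve plateaus and an EP4 antagonist blocks it, you have a usable assay with its own EC50. You may need more antagonist than in cells, too.

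If the result is still poor, try these in order:

1. Test two- and fourfold less membrane. A leftward shift suggests that the membranes were depleting free PGE2, and you have light to spare.
2. If your sensor can still bind G protein, encourage coupling with 5 mM MgCl2 and apyrase to remove residual nucleotides, or add about 1 µM purified mini-Gs. Improved potency suggests that the active state needed stabilizing.
3. Add 10 to 50 µg/mL saponin. A larger response suggests that some sensor was inaccessible in sealed vesicles.
4. Compare a homogenized, never-frozen prep with a frozen portion. If freezing hurts, snap-freeze single-use aliquots in 10% sucrose.

If you need the live-cell potency, freeze a large batch of transfected cells in 10% DMSO and plate them the day before each assay.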